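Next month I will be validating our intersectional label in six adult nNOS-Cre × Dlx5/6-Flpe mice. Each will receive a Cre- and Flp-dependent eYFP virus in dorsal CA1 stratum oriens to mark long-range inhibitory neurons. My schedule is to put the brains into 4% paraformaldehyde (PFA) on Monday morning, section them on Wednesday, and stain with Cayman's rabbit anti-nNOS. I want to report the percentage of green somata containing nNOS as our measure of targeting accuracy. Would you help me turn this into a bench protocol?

The most valuable change is to Monday's fixative and how long the brains stay in it. On your schedule, expect only about one green soma in three to stain. With brief, weak fixation, expect about three in four. Much of what you would report as targeting error would be nNOS that the stain failed to detect.

1. **Drop-fix in 1% PFA for less than 24 hours.** Brains going in at noon on Monday could come out into buffer at eight on Tuesday morning. Reduce both strength and time, because which one causes the loss is unresolved. For the same reason, do not count on a short 4% fix as a substitute. Perfusion with 4% is also an unproven alternative.

2. **Cut and stain.** Use 50 µm sections and the Cayman rabbit anti-nNOS, catalog number 160870, at 1:1000.

3. **Score cell bodies, then dendrites.** Around a quarter of somata will still be negative. Trace their processes, since some of these neurons carry detectable nNOS only in dendrites. Record each cell as soma-positive, dendrite-only or undetected. The last group may include real off-target cells.

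4. **Verify where the signal sits.** Step through confocal stacks to make sure it lies within the green cell. Avoid using nearby pyramidal neurons to define a negative, as they appear to stain in lightly fixed tissue too.

5. **Check antibody background.** The additional signal has not all been shown to be specific. Include a section without primary antibody and, if you can obtain it, nNOS-knockout tissue fixed the same way.

6. **Test leak directly.** Inject animals missing Cre and animals missing Flpe. Neither should express eYFP.

For each mouse, calculate the somatic percentage and the percentage positive in either compartment, using all examined green cells as the denominator. Book the sectioning for Tuesday, and prepare 1% PFA for all six brains.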